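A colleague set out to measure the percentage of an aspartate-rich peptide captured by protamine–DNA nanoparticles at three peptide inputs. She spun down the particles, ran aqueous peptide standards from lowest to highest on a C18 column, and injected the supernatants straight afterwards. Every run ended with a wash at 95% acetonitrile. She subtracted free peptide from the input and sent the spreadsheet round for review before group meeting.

The subtraction is sound, but the measurement should be repeated with protamine in every vial. Acidic peptide can survive even that wash and elute in the following run, especially from protamine-free solutions. Her standards may thus give too shallow a slope, which understates loading. Her first supernatant may also include peptide from the top standard.

She should combine 190 µL of each standard or separated supernatant with 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL regardless of what is already there. Using pre-spike concentrations for the curve, loading (%) is 100 × (1 − free / applied).

Evidence for this remedy is qualitative and limited to one system. To test it, she should run the top standard with and without protamine, each followed by a blank containing only protamine. The blank after the spiked standard should be essentially free of peptide. Persistent carry-over, or areas that still rise with more protamine, would call for a larger spike. She should also verify recovery from a real supernatant. Cloudiness or overlapping protamine and peptide peaks would make the spike unsuitable.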